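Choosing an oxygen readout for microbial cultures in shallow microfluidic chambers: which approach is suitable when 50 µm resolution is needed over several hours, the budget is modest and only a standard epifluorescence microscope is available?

Use a thin oxygen-sensitive film on the chamber floor and image its intensity against an oxygen-insensitive reference dye. PtTFPP in polystyrene is a good choice because it is photostable over hours and keeps the dye away from the cells. A film a few micrometres thick comfortably resolves 50 µm, and the main costs are the dyes and a filter cube.

Start with 5 to 10% polystyrene in toluene, containing about 1% PtTFPP by polymer weight, and spin it onto coverslips. Macrolex Yellow is an established reference. Dry the films thoroughly to remove solvent. Excite PtTFPP near 400 nm and collect around 650 nm, recording the reference separately in green. Taking the ratio corrects much of the variation in film thickness and illumination.

Calibrate in the device at the working temperature, using air-saturated medium and fresh 1% sodium sulfite, ideally with an intermediate gas mixture because the Stern-Volmer plot often curves. Subtract backgrounds, take short exposures every few minutes to limit singlet oxygen damage, and repeat the endpoints afterwards to check drift.

If coating is impractical, dissolved ruthenium tris(bipyridine) at roughly 50 to 100 µM is the cheapest and quickest alternative. It is less sensitive, depends on chamber depth and cell density, and needs a growth control under your illumination. If you image it from below, mask areas where bright field shows that dense swimmers have stopped and settled, since that layer dims the dye and mimics oxygen. Commercial sensor foil saves fabrication, although its thickness can blur gradients and obstruct transmitted light. Sensor beads suit existing devices where point readings are enough. Lifetime imaging is the most robust option, but needs modulated illumination and suitable detection, so it is mainly worth borrowing for validation.

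Settle the chamber material before building anything. PDMS supplies oxygen so readily that it can erase the gradients of interest, so use glass or a low-permeability plastic if the culture is meant to deplete it. Polystyrene films also won't plasma bond to PDMS as glass does, so plan on a clamp or adhesive spacer.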